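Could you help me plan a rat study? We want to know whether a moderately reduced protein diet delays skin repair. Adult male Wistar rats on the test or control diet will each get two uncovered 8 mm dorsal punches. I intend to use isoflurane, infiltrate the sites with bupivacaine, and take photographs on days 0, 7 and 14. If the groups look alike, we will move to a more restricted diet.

The most useful change is to take the bupivacaine out of the diet comparison. In mouse punch wounds, specifically in adult 129 males, it slows closure for roughly five days without moving the day on which wounds finish closing. It can also hide a real genotype difference. Whether that extends to rats or diets is unsettled, so treat it as a possibility here. Infiltrating every rat is no assurance of fairness, because the diet groups need not respond equally.

1. Substitute sterile 0.9% saline at the wound sites and keep the general anaesthetic.
2. Settle pain relief and monitoring with your veterinarian, and apply both identically to the two diets. Replacement analgesics could also influence closure, so state the regimen in your report.
3. Randomise age-matched rats to the diets and wound both groups in the same sessions.
4. Results with bupivacaine vary from lab to lab, so check it in your rats. Randomise some additional control-diet animals to your usual infiltration or saline, and run them alongside the main groups.
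5. Photograph every wound immediately and then daily until closure, from a fixed distance with a scale in view. Your proposed schedule skips the period in which a transient delay shows.
6. Have someone unaware of diet and injection measure the areas. Divide each by its day 0 value and average the two wounds for each rat.
7. Calculate area under the curve for days 0–5 and compare the groups on that. Analyse the full course separately.

If rats respond as those mice do, the infiltrated controls will have larger early wounds, and you should report that as a masking risk in the old protocol. Matching curves would make masking less likely without excluding it. Base the decision about a more restricted diet on the early and full-course curves of the saline-injected rats.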